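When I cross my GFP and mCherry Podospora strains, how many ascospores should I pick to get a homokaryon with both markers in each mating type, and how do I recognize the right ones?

Pick about 40 small ascospores. With single insertions unlinked to each other and to mating type, one in eight will carry both markers in a given mating type, so 30 germinated spores give about a 96% chance of getting both.

- Look for the rare five-spored asci and take their two small, uninucleate spores. Normal large spores are dikaryotic and can show both colors from separate nuclei.
- Germinate them on ammonium acetate germination medium, then screen for both colors, using the parents to check bleed-through. Different resistance markers allow a quick prescreen.
- Cross candidates to mat+ and mat− testers. A homokaryon is self-sterile and fruits with only one.

Keep two or three isolates of each. If double positives are scarce, suspect linkage and pick more.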